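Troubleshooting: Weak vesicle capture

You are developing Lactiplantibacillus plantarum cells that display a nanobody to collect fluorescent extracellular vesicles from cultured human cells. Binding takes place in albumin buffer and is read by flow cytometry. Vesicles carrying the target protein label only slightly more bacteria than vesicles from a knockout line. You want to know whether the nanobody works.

Knockout vesicles may exaggerate background. They retain human glycoproteins that can bind bacterial lectins despite albumin, and they could be stickier than target-bearing vesicles. Repeat the binding with and without 50 mM methyl-α-D-mannopyranoside, testing both vesicle types on display and empty-vector bacteria. Look for knockout binding to fall severalfold while target capture holds. Then, using target-bearing vesicles in sugar, subtract the empty-vector percentage from the display percentage. This remedy comes from limited work with enveloped particles and another species, so your strain may need a different competitor.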